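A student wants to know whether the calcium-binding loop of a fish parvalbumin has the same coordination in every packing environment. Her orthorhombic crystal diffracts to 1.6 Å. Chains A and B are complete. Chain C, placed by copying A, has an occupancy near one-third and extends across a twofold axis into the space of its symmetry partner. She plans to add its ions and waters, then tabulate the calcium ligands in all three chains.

Question 1. Why should she postpone the table?

Chain C has about a third of normal density, with its partner's laid on top. A lower contour reveals both, so an apparent coordinating water or carboxylate may belong to the other orientation. C also still carries A's conformation. After excluding twinning, incorrect symmetry and missed superlattice reflections, she should rebuild it in an artificial ordered supercell.

Question 2. How does she obtain a map showing C by itself?

She picks the smallest cell that gives the right occupancy without clashes. Here she triples the axis, say b, along which successive sites can hold C, its partner and nothing. She keeps the space group, verifying that its operators generate this arrangement. She copies A and B by one and two original b translations, includes C once where it avoids its mates, and sets all occupancies to 1.

Next she applies (h, 3k, l) in REINDEX, which cuts completeness to one-third. The decisive step is extending the free-R flags to all supercell reflections, observed or otherwise, without changing existing assignments. REFMAC5 then uses calculated structure factors for the absent 2mFo−DFc terms. Without them, the map would retain the old repeat and the overlap. A 1.5σ contour now resembles 0.5σ in the original cell.

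Question 3. How does she reach coordinates she can compare?

In Coot she corrects C and one copy each of A and B, adding ions and waters. Every round, she regenerates the translated chains, refines with NCS restraints, and validates geometry and rotamers. Two-thirds of the map terms come from her model, so built features look too convincing and unbuilt ones too faint. Difference peaks still repeat with the original cell and must be assigned by chemistry and contacts.

She then collapses the model, deletes duplicates, sets C and its solvent to 0.33, and runs REFMAC5 once against the original data. Support for the method is limited, so she checks R-free and difference density around the loop before making her table. She deposits this model, describes the disorder, and supplies the supercell coordinates and map coefficients as supporting material.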